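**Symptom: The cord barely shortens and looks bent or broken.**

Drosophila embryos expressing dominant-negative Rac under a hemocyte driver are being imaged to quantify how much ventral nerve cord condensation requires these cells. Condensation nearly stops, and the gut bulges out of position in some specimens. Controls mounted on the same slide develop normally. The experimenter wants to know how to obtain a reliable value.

Switch to a genotype that has no hemocytes, such as a serpent mutant in which they never form.

**Likely cause:** Cells that cannot migrate still secrete. Collagen IV accumulates anteriorly and appears to harm the embryo beyond the effect of losing hemocytes, so the defect overstates how much they are needed.

**Remedy:** Verify removal by staining at stages 13–14 and afterward, always including the head. This is especially important if you kill the cells with hid, which requires separate validation. Report how often guts herniate or cords kink, and analyze those specimens apart. Measure S, the fraction of initial cord length lost, in age-matched embryos. Dependence is 1 − S(depleted)/S(control). Expect reduced but continuing shortening.

**Confirming the diagnosis:** This explanation rests on small samples. To test it, image trapped and hemocyte-free embryos together, and coexpress dominant-negative collagen IV in the trapped cells, keeping the number of UAS transgenes equal. Improvement implicates misplaced collagen. Expect only partial relief, since that construct itself impairs condensation and collagen may not explain everything.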